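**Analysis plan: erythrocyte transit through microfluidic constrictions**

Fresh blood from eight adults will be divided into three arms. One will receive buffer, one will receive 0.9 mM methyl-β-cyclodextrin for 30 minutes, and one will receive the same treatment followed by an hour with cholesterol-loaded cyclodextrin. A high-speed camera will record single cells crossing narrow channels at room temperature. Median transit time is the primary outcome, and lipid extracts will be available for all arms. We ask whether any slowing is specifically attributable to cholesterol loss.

**Rationale.** The third arm will count as restored only after live imaging. Reloaded cells can contain a normal amount of cholesterol yet lack their cholesterol-enriched rim domains and still deform poorly. Relying on extracts could therefore lead us to dismiss cholesterol wrongly.

**Measurements.** We will process each donor's arms together.

1. We will assay washed-cell extracts to confirm cholesterol removal and replacement without overshoot, and record haemolysis, cell volume and shape.
2. The cholesterol probe mCherry-D4, in medium containing 1 mg/mL albumin, will be cleared at 20,000 g for 10 minutes. Suspended live cells will receive 0.55 µM for 25 minutes at 20 °C, followed by gentle washing.
3. Cells will attach to poly-L-lysine coverslips for four minutes and spread in fresh medium for four more, with confocal imaging immediately afterwards.
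4. A separate attached aliquot will receive 0.75 µM BODIPY-sphingomyelin for 15 minutes to identify central domains, which can recover on their own.
5. A blinded scorer will count rim and central cholesterol domains per visible face, confirming positions on unspread cells in uncoated chambers. Brightness will not substitute for counts, because the probe also binds outside domains.

**Decision rule.** Rim fraction equals rim domains divided by all domains. Content, domain counts and rim fraction must all fall within tolerances fixed beforehand from untreated replicates, as no validated cutoff exists.

**Analysis.** Transit times will be compared within donors. If all three criteria are met, persistent slowing will prompt a search for other treatment effects. If only content and central domains return, we will report that partial recovery, and slowing will neither exclude cholesterol nor establish nonspecific damage.

**Limitations.** The evidence is sparse and concerns room-temperature filtration after one reloading regimen, so our own images must establish what happens here. Rim domains are not proven to govern deformability, and the probe might influence their position.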